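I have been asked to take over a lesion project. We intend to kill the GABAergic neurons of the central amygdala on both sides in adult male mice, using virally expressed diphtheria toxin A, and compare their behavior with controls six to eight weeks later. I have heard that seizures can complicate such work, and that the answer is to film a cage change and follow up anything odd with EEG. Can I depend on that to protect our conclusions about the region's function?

If I skip the check, I will be comparing epileptic mice with healthy ones without knowing it. A large minority have recurrent seizures after one month, practically all do after two, and over a third are dead after four. What I score as freezing or poor exploration might be a seizure or the recovery from one.

Filming is worth doing because these seizures occur especially in new surroundings. They are also sporadic, so an uneventful film would only partly reassure me. I will record both groups through a move to a fresh cage at our testing time, and again at two months if we test earlier. A colleague will grade coded videos on the modified Racine scale, where one is facial movements, two is head nodding, three is unilateral forelimb clonus, four is bilateral clonus with rearing, five is falling and six is death. I will also go through all unexplained deaths.

If we see twitching, clonus, falls or stillness I cannot account for, my best opening move is synchronized video and EEG in a subset of each group. It has to cover the actual behavioral test, transfer included, because those are the minutes I want to interpret. Frontal and parietal skull screws, referenced to the cerebellum and sampled at 1 kHz, pick up these seizures. I will inspect each motionless bout for epileptiform discharges and for the large bursts and subsequent flattening of a generalized seizure.

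Then I will run the analysis twice, once with everything and once without seizures and recovery periods. I doubt that this alone can rescue a claim about normal function, as any surviving difference might come from being chronically epileptic. Testing sooner could help, though I would want EEG then as well.

I will book the filming and EEG rig now. If the mice seize, our report will attribute the results to an ablation that also produces epilepsy.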